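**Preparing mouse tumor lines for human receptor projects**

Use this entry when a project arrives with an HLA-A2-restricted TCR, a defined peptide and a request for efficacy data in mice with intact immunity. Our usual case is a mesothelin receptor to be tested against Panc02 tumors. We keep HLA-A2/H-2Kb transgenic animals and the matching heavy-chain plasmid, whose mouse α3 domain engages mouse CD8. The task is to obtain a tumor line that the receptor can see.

Build a single-chain trimer with human β2m, native Y84 and H74L. Do not default to mouse β2m with Y84A or the Y84C disulfide trap, because on this heavy chain those combinations can be invisible even to a good TCR.

1. **Assemble the fusion.** Place the epitope immediately after the human β2m leader, so that cleavage exposes its proper N-terminus. Follow with 15 glycine-serine linker residues (no cysteine), mature human β2m, 20 more glycine-serine residues and the membrane-bound chimera. H74L, in mature numbering, is reported to steady peptide binding. Tethering bypasses processing, which may be why whole antigen can fail even when ubiquitin-tagged.
2. **Make an irrelevant-epitope twin.** It reveals responses unrelated to your peptide.
3. **Prove the effectors first.** Pulse cells expressing the free heavy chain, after IFN-γ treatment if HLA is scarce. Otherwise you cannot tell a bad receptor from a bad construct.
4. **Stain for human β2m.** This shows that the fusion reaches the surface, though it cannot establish recognition.
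5. **Run small killing and cytokine assays on both lines.** Include undiluted supernatant, since dilution could hide a faint response.
6. **Troubleshoot one factor at a time.** If recognition is absent, change β2m species separately from groove residues and let specific T-cell activity decide.
7. **Test an almost nonbinding TCR on every tumor line.** Unnaturally plentiful antigen can reward weak receptors, and lines differ in this respect.
8. **Compare growth with the parental tumor in transgenic mice.** Human β2m does not necessarily cause rejection, but spontaneous regression would mimic efficacy.

Repeat these checks for each epitope, because experience with this design is slight. The three features have not been tested apart, so H74L may be unnecessary and position 84 variants might work alongside human β2m. Fully human and fully mouse trimers can keep their conventional designs. No trimer tells you whether a tumor processes the native antigen.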